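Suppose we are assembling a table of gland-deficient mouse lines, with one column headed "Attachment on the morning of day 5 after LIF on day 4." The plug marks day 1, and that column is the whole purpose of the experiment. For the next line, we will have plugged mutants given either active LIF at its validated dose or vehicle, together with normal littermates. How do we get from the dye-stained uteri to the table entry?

Attachment makes nearby vessels leaky, so a blue band records an embryo that has attached by the time dye is given. Normal mice show bands on the morning of day 5. Bands at that hour therefore measure on-time attachment.

A blank uterus containing blastocysts could be either unable to respond or not yet ready. That distinction matters when asking whether LIF can rescue a line at all, since a late uterus can miss a day 4 dose and respond on day 5. Our column asks only about attachment on time, and both possibilities give the same correct entry. The standard design is sufficient.

Give LIF or vehicle on day 4. On the morning of day 5, inject 100 µL of 1% Chicago Blue in saline intravenously, count bands, and flush blank horns as usual to establish which females carry embryos. For each group, calculate:

On-time attachment rate = females with bands ÷ females with bands or recovered blastocysts.

Enter the LIF rate beside the vehicle and littermate rates, with sites per female.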